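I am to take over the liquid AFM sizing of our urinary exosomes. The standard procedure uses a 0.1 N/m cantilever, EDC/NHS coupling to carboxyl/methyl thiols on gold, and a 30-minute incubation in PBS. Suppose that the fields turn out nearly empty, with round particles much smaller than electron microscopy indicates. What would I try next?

I would be seeing only what withstood being fastened down. When attachment is harsh or selective, fragile objects drop out of the count, and the remnants can look reassuringly round.

So I could mistake fragments or small survivors for typical exosomes. Loading more would probably just give me more of the same, and a volume correction cannot recover what was lost.

I would change the surface. Limited evidence says that this monolayer roughly halves volume-equivalent diameters relative to poly-L-lysine/glutaraldehyde mica, possibly by rupture or selective capture. The mica also holds more exosomes and keeps them taller, much as I distrust polycations. I would give fresh mica 30 minutes each with 0.01% poly-L-lysine, 0.2% glutaraldehyde and 15 µL of sample, rinsing with PBS every time. Then I would keep whichever surface better matches the microscopy sizes.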